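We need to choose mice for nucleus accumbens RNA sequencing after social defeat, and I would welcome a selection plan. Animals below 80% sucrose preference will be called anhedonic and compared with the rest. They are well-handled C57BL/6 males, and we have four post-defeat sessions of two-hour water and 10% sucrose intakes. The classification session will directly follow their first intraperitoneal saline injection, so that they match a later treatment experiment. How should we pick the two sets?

Postpone classification, or you may sort mice by their reaction to the needle. A first saline injection can raise water drinking enough to push preference below 80% with sucrose intake intact.

Inject saline before sessions every day, since the response can survive alternate-day practice. Continue until injected-day water and preference return to each mouse's uninjected post-defeat range. Three consecutive sessions is a sensible, unvalidated criterion. Classify from those sessions, confirming that low scorers actually drink less sucrose. This approach is untested after defeat, so follow both drip-corrected volumes throughout.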